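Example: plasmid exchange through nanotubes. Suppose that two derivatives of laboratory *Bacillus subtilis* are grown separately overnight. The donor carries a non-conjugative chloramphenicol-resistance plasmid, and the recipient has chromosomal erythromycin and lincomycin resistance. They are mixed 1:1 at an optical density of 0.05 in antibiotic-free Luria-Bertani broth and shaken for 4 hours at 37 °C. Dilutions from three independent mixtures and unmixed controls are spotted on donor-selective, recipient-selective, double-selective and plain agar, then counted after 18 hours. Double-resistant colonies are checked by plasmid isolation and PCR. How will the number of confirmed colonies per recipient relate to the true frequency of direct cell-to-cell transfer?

Plasmid isolation and PCR show that a colony carries both markers, but they cannot show how the markers met. Could free DNA account for them? Laboratory *B. subtilis* is naturally transformable, and some cells lyse during growth. Competence is low in LB, but four hours brings these cultures near stationary phase, when it can develop. Since transfer of a non-conjugative plasmid is itself rare, even a small competent minority could supply most of the colonies.

Recipients could take up released plasmid, and donors could take up the recipient's chromosomal marker. Both would pass the checks. The unmixed controls would stay blank because neither contains the other strain's DNA.

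Separating the routes requires parallel mixtures with DNase I in both broth and plating steps, and mixtures in which both strains lack *comK*. Colonies that persist would support direct transfer, although they would not identify nanotubes.

As designed, the count will probably overestimate direct cell-to-cell transfer, and it could be positive even if the true frequency is zero.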